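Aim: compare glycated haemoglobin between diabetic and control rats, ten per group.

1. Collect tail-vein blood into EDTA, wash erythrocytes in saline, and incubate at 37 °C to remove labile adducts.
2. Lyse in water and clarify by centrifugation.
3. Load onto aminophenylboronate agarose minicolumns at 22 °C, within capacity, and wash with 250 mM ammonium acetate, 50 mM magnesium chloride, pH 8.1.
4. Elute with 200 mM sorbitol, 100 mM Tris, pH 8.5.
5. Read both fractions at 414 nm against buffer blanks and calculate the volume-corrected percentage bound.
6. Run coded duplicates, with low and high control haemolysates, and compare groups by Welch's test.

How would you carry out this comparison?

The first thing to settle is what competes for the boronate. Diabetic blood might contain roughly 25 mM glucose, against well under 1 mM glycated haemoglobin, so carried-over sugar could matter. However, washing, incubation and dilution at lysis should cut it by orders of magnitude, and the incubation also removes the reversible adducts that reflect recent glucose. Loading is stated to be within capacity, so diabetic samples should not be clipped by saturation. At elution, 200 mM sorbitol greatly exceeds the micromolar protein and binds boronate strongly, so release should be essentially complete.

We might next worry about the species. Rats have several haemoglobins, which complicates separation by charge, but boronate recognises the attached sugar and is largely indifferent to those variants. Rat haemoglobin also crystallises readily when concentrated near neutral pH. A typical water lysis takes us from roughly 300 grams per litre in cells to around fifteen, and the alkaline column buffers dilute it further, so substantial selective loss seems unlikely. The wash pH supports binding, magnesium limits nonspecific charge effects, and temperature is fixed.

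For the readout, we expect very roughly 4% bound in controls and 10% or more in established diabetes. Loading about a milligram would put 40 micrograms into a few millilitres of eluate, giving an absorbance around 0.1 at 414 nm, which is comfortably measurable. The unbound fraction just needs ordinary dilution into range, accounted for in the volume correction. Both fractions carry the same haem, and plasma proteins have been washed away. Rat erythrocytes live about two months, so the result reflects the preceding few weeks.

None of these risks looks large enough to justify a change, and I am fairly confident in the method. I would go ahead as written, averaging each rat's duplicates and comparing percentage total glycated haemoglobin between the groups by Welch's test.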